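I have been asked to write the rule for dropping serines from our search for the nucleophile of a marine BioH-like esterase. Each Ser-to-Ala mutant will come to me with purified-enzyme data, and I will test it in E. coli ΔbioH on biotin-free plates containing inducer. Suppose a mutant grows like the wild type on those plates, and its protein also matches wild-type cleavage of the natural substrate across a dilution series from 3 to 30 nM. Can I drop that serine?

My reason to hesitate would be BioV. Without its catalytic serine, that enzyme keeps a little activity, enough to complement when induction makes it plentiful. The purified mutant also cleaves substrate if it is pushed above roughly 300 nM. So if all I had were an induced plate, or one reaction loaded with enzyme, I would want to see uninduced growth before excluding a serine in our esterase.

Here, though, I would have a match to wild type at low nanomolar concentrations, and across a dilution series. There is no excess of protein in those tubes to make up for poor catalysis. An enzyme that had lost its nucleophile would fall far behind under those conditions, and this one would be keeping pace. The biochemistry already answers the question that an uninduced plate would be asking, and the induced growth simply agrees with it.

I need no extra plates for such a mutant. I will record both results, rule out that serine as the nucleophile, and move to the remaining candidates.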